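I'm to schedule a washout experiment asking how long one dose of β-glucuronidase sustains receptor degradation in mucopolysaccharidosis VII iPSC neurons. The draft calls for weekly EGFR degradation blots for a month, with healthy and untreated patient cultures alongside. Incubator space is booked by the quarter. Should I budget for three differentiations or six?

Any replicate count assumes that my one indicator responds to the fault. Where traffic divides among routes, one can flow freely while another stalls, and repeating measurements on the open one just gives a more precise "normal".

EGFR can behave that way in these neurons, unaffected by disease or enzyme. I could spend six differentiations and see no benefit to wear off. The coxsackievirus and adenovirus receptor (CAR), however, can persist until enzyme is supplied, perhaps because of its lipid-raft entry. Support for that is slim, so our line needs checking.

I'll first book a pilot of both receptors in healthy, patient and treated neurons, since progenitors would hide the defect. Separate wells get EGF or CAR's ligand, canine adenovirus type 2 fiber knob protein, at 200 ng/mL for 15 minutes at 4°C, then ligand-free medium at 37°C until controls show clear loss. I'll calculate replicates from the receptor that shows a correctable defect.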